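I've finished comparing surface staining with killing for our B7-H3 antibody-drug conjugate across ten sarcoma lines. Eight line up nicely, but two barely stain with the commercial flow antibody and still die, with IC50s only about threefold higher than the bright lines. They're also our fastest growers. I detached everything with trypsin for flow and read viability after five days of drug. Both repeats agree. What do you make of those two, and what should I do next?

My first suspicion is that those two lines are unusually sensitive to the payload. Fast growers are generally more vulnerable to tubulin and topoisomerase poisons, and five days gives them more divisions in drug, which flatters their IC50s. A little B7-H3 may therefore be enough, or they may be dying from nonspecific uptake or payload released into the medium.

The other real possibility is that flow is underestimating their B7-H3. Trypsin can damage surface epitopes, although eight well-behaved lines make that less likely unless these two needed longer to detach. The commercial antibody may also bind a different epitope from your conjugate, so compare their binding sites. A change peculiar to these lines, such as altered splicing, could in principle weaken the stain while sparing drug binding. Agreement between repeats doesn't separate these explanations.

I would next run both lines, plus a bright one, against your conjugate, a nonbinding conjugate with the same linker, payload and drug loading, and free payload. Include an arm pretreated for 30 to 60 minutes with excess unconjugated parent antibody, ideally 100-fold over conjugate doses around the IC50, and leave it in. Read a day zero plate so you can calculate growth rate corrected GR50 values, and seed so that untreated wells are still growing on day five.

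Meanwhile, repeat the flow, which takes only an afternoon. Compare trypsin with EDTA detachment, staining on ice with both the commercial antibody and your parent antibody. Calibration beads are worth adding, since dim staining can still mean thousands of receptors per cell.

If staining rises with EDTA or your own antibody, replot all ten lines using that method. If they stay dim, but competition protects them and the control conjugate is much weaker, you have real targeted killing at low antigen density, which would be good news. If the control kills equally well and competition does nothing, the killing is independent of B7-H3, so check your stock for free drug and try a six-hour exposure followed by washout. Should the results remain ambiguous, knocking out CD276 in one line is the decisive test.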